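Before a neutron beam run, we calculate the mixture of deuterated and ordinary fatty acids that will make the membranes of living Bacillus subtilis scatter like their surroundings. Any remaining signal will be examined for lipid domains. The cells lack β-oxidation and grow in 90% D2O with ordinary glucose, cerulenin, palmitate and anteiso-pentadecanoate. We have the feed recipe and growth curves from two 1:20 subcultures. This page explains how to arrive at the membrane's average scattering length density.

A value calculated from the feed would omit surviving native chains and assume the wrong ratio if cells favor one supplied chain. The resulting mismatch could produce scattering that is mistaken for domains. Two subcultures nominally leave 1/400 of the original chains, but this ignores any made since, and real clearance can take far longer.

1. Adapt the cells to D2O in stages, so that they tolerate the solvent before meeting the inhibitor.
2. Test each cerulenin batch around 50 µg/mL, because strength varies. Select a dose at which growth depends on added fatty acids, and add it fresh immediately before inoculating.
3. Provide 8 mg/L of each fatty acid with 10 g/L fatty-acid-free serum albumin as carrier. The pair gives cells a high-melting and a low-melting chain.
4. Reserve time for five to eight 1:20 subcultures, each grown to OD600 0.8–1.0. This covers both adaptation and clearance, but is only a provisional guide.
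5. Keep parallel cerulenin cultures without fatty acids. Turbidity signals inhibitor failure, while its absence cannot exclude trace synthesis.
6. Run methyl ester GC/MS on every subculture, because this alone establishes the endpoint. Follow iso-branched species and anteiso-17:0. Chains synthesized in this medium are partly deuterated, so their peaks are broader and earlier than unlabeled ones, and their mass spectra separate them from fed equivalents.
7. Keep subculturing until native chains are too scarce to matter for the match. Retest the inhibitor if their decline stalls.
8. Analyze the actual harvest, since cells set their own proportions. For the chain region, calculate Σ(xᵢbᵢ)/Σ(xᵢvᵢ), where x is each chain's measured mole fraction, b its scattering length given its labeling, and v its volume.

For an unanalyzed early harvest, record the passage count and mark both native content and contrast match as unverified.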